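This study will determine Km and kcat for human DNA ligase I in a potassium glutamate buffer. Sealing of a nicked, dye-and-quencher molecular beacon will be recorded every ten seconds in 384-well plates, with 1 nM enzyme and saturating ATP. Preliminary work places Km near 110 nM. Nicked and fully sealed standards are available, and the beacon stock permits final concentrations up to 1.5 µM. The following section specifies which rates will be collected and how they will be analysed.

Beacon fluorescence can lag behind ligation at high substrate concentrations, lowering apparent rates while the enzyme works normally. A conventional series reaching ten times Km could therefore underestimate both constants or suggest false inhibition.

The primary series will comprise 12, 24, 48, 80, 115, 150, 185 and 225 nM in triplicate. Because the provisional ceiling of 300 nM is weakly supported, additional wells at 300, 600 and 1,200 nM will test it. We will inspect traces before fitting and place the cutoff safely below any lag or decline.

Any downturn will be checked by urea gel, using end-labelled, quencher-free substrate in matched reactions stopped early. Substrate inhibition will be considered only if product amount (fraction ligated × concentration) also decreases. Higher wells will be admitted if they are lag-free and agree with the gel.

Accepted slopes will be divided by the difference between sealed and nicked calibration slopes and fitted to v = kcat[E][S]/(Km + [S]). We will list exclusions, describe kcat as extrapolated, and test stability by omitting the highest retained concentration.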